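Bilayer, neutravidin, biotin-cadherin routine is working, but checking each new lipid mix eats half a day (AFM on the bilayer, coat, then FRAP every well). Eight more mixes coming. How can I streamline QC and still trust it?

I'd drop routine AFM, run FRAP on one finished well per mix, and give the other wells a quick image. The coated surface is what your experiment depends on, and AFM beforehand can't see clustering or immobilisation caused by adding protein.

First, set pass limits from your existing good runs. Reasonable starting points are a protein mobile fraction above 80%, a recovery half-time within about 30% of the usual value, and brightness within 20% of target, with few puncta or dark patches. Mixes designed to be more viscous will need their own half-time limit. Read the protein channel, ideally labelled cadherin or otherwise about 10% labelled neutravidin, because lipid can flow freely beneath stuck protein.

Then run the eight mixes as two batches of four, each alongside your proven mix, using the same protein aliquots and glass cleaning. Bleach three spots in one well per mix with a saved multiposition routine at assay temperature. Include one biotin-free well per batch to reveal nonspecific binding to defects. Expect roughly an hour of microscopy per batch. For the first batch, also FRAP every well once to confirm that one represents the rest, and repeat the short check with each new liposome prep.

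Keep AFM for mixes that fail twice, look patchy, or risk phase separation, such as those rich in saturated lipid or sphingomyelin, or within about 10°C of a transition. Near a transition, neutravidin binding may itself induce gel domains below optical resolution. Protein diffuses around them, so FRAP can pass your limits, recovering completely and only slightly slower than on a fully fluid reference. Scan those mixes once before and after coating, at working temperature. For a composition series, start with the riskiest extreme.

When something fails, look at the reference first. If that failed too, suspect the glass or protein. If only the new mix failed, lipid-dye FRAP will separate a poor bilayer from a coating problem. A lone bad well has often met air during washing, so leave 50 to 100 µL over the surface at every exchange.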